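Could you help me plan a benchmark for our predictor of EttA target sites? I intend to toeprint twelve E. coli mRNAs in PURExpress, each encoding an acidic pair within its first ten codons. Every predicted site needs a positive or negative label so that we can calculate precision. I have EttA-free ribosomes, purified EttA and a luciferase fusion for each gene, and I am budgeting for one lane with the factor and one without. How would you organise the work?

Labels from those two lanes could count correct predictions as errors. Some EttA-responsive motifs give no toeprint without the factor, and the aceB site gives none with active EttA either. You need the ATPase-deficient mutant EttA-EQ2 to see such a site.

1. Measure each fusion's output with buffer and 5 µM EttA. An early acidic pair does not guarantee a response.
2. For every responder, make a partner with both acidic residues changed to Asn or Gln, and check whether the response is lost.
3. Purify EQ2. It arrests cell growth, so grow the culture up before inducing expression.
4. Begin with one responder and its partner. In the PURExpress ΔRibosome kit, combine 1 µM mRNA and 2 µM EttA-free ribosomes with buffer, 5 µM active EttA or 5 µM EQ2, making six reactions. Incubate for 15 minutes at 37 °C.
5. Include a separate retapamulin reaction to mark the start codon. EQ2 traps initiating ribosomes regardless of the motif, so counting every EQ2 band would inflate your precision.
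6. Extend a labelled primer and resolve the products beside a sequencing ladder. Accept a motif band only if it is missing from the partner. It may map to a neighbouring codon, so allow that tolerance when scoring.
7. Work through the remaining responders. You can drop EQ2 from repeats wherever buffer gives a native-only band that active EttA clears, as happens on yjbJ.
8. If EQ2 gives only the initiation band, try less of it, with aceB alongside as a positive control. This is a sensible first attempt, though it has not been shown to work.

Label responders with a native-only band as positive, and reproducible non-responders as negative. Report responders with blank lanes separately as unresolved, and keep them out of the negative set.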